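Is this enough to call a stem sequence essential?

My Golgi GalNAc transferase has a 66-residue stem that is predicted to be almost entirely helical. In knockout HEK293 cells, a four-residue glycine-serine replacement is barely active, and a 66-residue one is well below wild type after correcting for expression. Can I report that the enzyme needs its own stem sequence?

Best answer: You can't yet, because linkers can be too long as well as too short. A flexible chain reaches up to 3.5 Å per residue against a helix's 1.5 Å, so matching the count didn't control length. Add a linker at 50–60% of the native count, say 36 residues, and retest all three beside wild type for normalized activity, cellular product and localization. Interpret the best one: any full rescue makes the sequence unnecessary for activity in your setup. That percentage has limited support, so try nearby lengths if none rescues.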